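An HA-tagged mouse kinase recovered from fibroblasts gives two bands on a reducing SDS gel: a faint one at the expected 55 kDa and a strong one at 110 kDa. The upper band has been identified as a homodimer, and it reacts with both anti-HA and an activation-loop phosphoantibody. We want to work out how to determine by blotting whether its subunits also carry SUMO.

The telling detail is that the dimer survives SDS, which suggests that some structure remains.

A blot signal depends on how much protein is present, how much of it is modified, and how accessible the modification is. Accessibility differs between epitopes, so HA and the activation loop may be exposed while SUMO is buried. A blank SUMO blot therefore fits either absence or concealment. To distinguish them, we must take the dimer apart.

Split an immunoprecipitate prepared with N-ethylmaleimide, and process one portion normally. Incubate the others in reducing 2× SDS loading buffer for increasing periods, provisionally 5–60 minutes at 95°C. Because protein loss also removes a dimer band, require the monomer to grow as the dimer fades. Use the mildest nearly complete conversion.

Each SUMO adds roughly 15–20 kDa, so a released subunit carrying one should react with both anti-HA and anti-SUMO near 70–75 kDa. Already free monomers would appear in the normal preparation too, so the gain upon dissociation is what implicates the dimer. Evidence on how often concealment occurs is thin, and these paired lanes test it for your protein.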